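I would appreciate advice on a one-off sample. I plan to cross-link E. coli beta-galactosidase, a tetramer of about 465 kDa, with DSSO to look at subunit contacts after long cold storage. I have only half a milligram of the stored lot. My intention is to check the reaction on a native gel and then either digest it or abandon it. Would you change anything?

Yes: don't abandon it over smaller gel bands. DSSO-treated native alpha-2-macroglobulin partly splits on pore-limited native gels yet elutes as a tetramer in size-exclusion chromatography. That isn't established for your enzyme, so check. Reserve a solvent-only control, and run both samples at equal concentrations on a sizing column that resolves tetramers from dimers and octamers. If the control dissociates, sort out the preparation or column conditions first. If it holds, reject the treated sample only when too little tetramer is recoverable. Otherwise, digest the intact peak, leaving out its shoulders.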